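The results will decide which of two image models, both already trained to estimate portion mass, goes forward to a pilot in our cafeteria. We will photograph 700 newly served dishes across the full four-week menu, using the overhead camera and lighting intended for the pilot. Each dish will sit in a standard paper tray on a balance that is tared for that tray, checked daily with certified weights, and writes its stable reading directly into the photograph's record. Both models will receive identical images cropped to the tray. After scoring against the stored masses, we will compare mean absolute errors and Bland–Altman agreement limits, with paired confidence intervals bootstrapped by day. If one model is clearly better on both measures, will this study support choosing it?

A model could look accurate without judging the food if it could see the answer, and a balance under a camera raises the possibility of a visible display. Here the images are cropped to the tray, so the display is excluded, and the stored reading is used for scoring. The dishes are also newly photographed after training, so neither model can have memorised these images.

Could the reference masses favour the wrong model? An untared tray would add a constant and reward whichever model tends to overestimate. But the tray is tared, the balance is checked daily, and stable readings are linked automatically to photographs. What remains is mainly variation among paper trays, probably a gram or two against portions of hundreds of grams. That is too small to create or conceal a practically important difference.

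Dishes served on one day share recipes, batches and servers, so treating all 700 as independent would exaggerate precision. Bootstrapping by day keeps those related errors together, and pairing accounts for dishes that both models find difficult. Four weeks supplies roughly twenty to twenty-eight days, which makes the intervals somewhat approximate but adequate for a clear difference.

I also consider whether the winner might owe its lead to conditions that will not hold in the pilot. The full menu is covered with the intended camera and lighting, so an advantage on these foods under this illumination is the advantage you need. A low average error could conceal a consistent bias or erratic misses, but the agreement limits reflect bias and spread, and the winner must do better there too.

I am confident that this design supports the decision. If one model is clearly better on both measures, it is the justified choice for your cafeteria pilot, so run the study as planned.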